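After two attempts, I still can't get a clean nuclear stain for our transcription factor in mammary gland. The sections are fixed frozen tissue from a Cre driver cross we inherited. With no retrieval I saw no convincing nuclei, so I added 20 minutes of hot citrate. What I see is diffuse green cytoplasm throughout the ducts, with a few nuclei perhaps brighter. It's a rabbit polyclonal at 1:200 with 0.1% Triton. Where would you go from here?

I'd move detection to a far-red secondary and run controls before changing retrieval again. The likeliest problem is background from the polyclonal or mammary autofluorescence hiding a weak nuclear signal. Inherited Cre crosses can also carry a GFP or YFP reporter that fills duct cells with green, so check the colony records. Hot citrate often quenches GFP, but YFP can survive it, though this varies between labs and needs checking in your tissue.

Compare retrieved sections with no antibodies, secondary only and the full stain at identical exposures. Green without antibodies comes from the tissue, and far-red should largely avoid it. Include an unheated, unstained section and a retrieved, unstained wild-type one too. Unstained ducts brighter than wild type would justify genotyping, even if heating hasn't dimmed them. If a reporter persists, leave the green channel to it.

If the haze needs the primary, try 1:500, 1:1000 and 1:2000 overnight at 4 °C, after an hour in 5% normal serum, with three ten-minute washes. If it comes from the secondary, use a cross-adsorbed one at 1:1000. In the same run, permeabilise with 0.5% Triton for 15 minutes to improve nuclear access. Keep the citrate for now, as those brighter nuclei may be real, and check them against DAPI.

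Include a known positive tissue, because many mammary transcription factors vary with oestrous stage and pregnancy and mark only some cells. If the background clears but nuclei stay faint, try Tris-EDTA at pH 9 for 15 minutes at 95 °C, watching for lifting. After that, I'd switch to a knockout-validated monoclonal.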